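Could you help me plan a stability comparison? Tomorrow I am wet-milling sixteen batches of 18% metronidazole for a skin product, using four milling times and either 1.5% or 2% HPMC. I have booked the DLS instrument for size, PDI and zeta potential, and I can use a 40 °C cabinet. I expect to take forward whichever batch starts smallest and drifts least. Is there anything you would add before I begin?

Add an optical microscope, and let it decide which batches are eligible. Metronidazole is appreciably soluble in water, so fine particles can dissolve and feed large crystals. Smaller particles are more soluble and warmth speeds the transfer, which means your longest milling time may carry the most risk. DLS can miss this because sparse needles settle or escape the diluted aliquot. A strong zeta potential, easy redispersion and a correct assay would not exclude it either.

1. Tomorrow, redisperse every batch and view it undiluted at 200× and 500×. Photograph the same number of fields each time, and keep slides wet, since drying can itself produce crystals. Record whether needles longer than 2 µm are present.
2. List any positive batches as initial failures and omit them from the storage analysis.
3. Divide the rest into sealed vials for room temperature and 40 °C. Repeat the microscopy after ten days. For the accompanying DLS, dilute with metronidazole-saturated solution passed through a 0.1 µm filter.
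4. Drop every batch with needles, even the one that drifts least. Should the microscopy fall through, write only that mean size changed little, if it did, and that crystal growth was not assessed.
5. Pick from the clean batches, remake your choice independently, and check it in the finished skin base.
6. If all sixteen fail, mill more gently and try HPMC near 3%. Support for that level is thin, so test it beside your present levels. Do not treat higher viscosity as proof of protection.
7. If you have enough of both outcomes, fit ln[p/(1−p)] = a + bd separately for each condition, with p the needle probability and d the starting diameter. Negative b points to greater risk in finer batches. Give the midpoint, −a/b, with an interval, which will probably be wide.

Your sizes will be tied to milling time, so you may not be able to separate their effects. Shelf life will need longer testing.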